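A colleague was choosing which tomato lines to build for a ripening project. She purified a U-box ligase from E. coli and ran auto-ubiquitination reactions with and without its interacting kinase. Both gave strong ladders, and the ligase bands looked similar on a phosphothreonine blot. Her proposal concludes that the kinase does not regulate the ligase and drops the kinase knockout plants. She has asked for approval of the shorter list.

I would keep the knockout on the list for now. The decision treats the reaction without kinase as unphosphorylated, but E. coli has Ser/Thr kinases that can apparently modify a foreign protein enough to activate it. In that case, even a true activator would have little left to do. Evidence for this is limited, so she should test her own preparation.

She should save some untreated ligase and incubate more with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, at a dose beyond which the phospho-signal falls no further. A mock portion should get identical handling without enzyme. After repurifying, she should incubate the stripped ligase with ATP and either active or kinase-dead partner. She can then compare phospho-signal per tag signal and ladders from equal amounts of ligase, checking that ubiquitinated kinase is not contributing.

If both readouts drop and only active kinase restores them, the knockout is worth building to test regulation in fruit. If the ladder survives verified dephosphorylation, she has grounds to lower its priority, although that finding covers only this assay.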